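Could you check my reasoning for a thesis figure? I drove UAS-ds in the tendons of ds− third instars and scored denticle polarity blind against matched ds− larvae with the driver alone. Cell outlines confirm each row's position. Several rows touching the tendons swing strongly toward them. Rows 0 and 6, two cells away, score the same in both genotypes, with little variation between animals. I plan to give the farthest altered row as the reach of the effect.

Compare each row directly with your driver-only larvae and report the farthest altered distance, as you planned. Here that is one cell.

For each row and larva, use (anterior − posterior)/(all denticles, sideways ones included). Plot the difference between genotype means with a confidence interval, treating larvae as the replicates. Show row 3 separately, since it has a source on either side.

This reading becomes misleading when a weak change in a distant row is taken as propagation. Such changes can appear even without Fat, the binding partner of Ds. Claiming them would require the same transgene in ft− larvae, compared with their own driver-only baseline. Your rows 0 and 6 match the baseline, however, so there is no distant shift for those extra crosses to explain. Strong turning confined to cells touching the source is the expected Ds response.

Write that Ds repolarises immediate mutant neighbours without detectable propagation in third instars. Include the intervals for rows 0 and 6, so that readers can see how small an effect could have escaped detection.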